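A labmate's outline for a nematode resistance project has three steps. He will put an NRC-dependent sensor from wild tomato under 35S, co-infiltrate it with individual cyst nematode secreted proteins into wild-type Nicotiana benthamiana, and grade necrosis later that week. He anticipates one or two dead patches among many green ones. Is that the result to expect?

Only if the sensor is quiet there. Solanum americanum Rpi-amr5 and Rpc2 trigger the resident NRC helpers without an effector, and his might likewise kill every patch.

He should first infiltrate it alone into wild-type and nrc2/3/4 leaves. If it kills only wild type, the wild tomato's NRC2 is the first replacement to try in the knockout. Even donor helpers can misfire, so it must stay quiet with his sensor and support an established sensor and effector pair. Once it passes, he should screen there, regard green patches as inconclusive, and advance the proteins that trigger death.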